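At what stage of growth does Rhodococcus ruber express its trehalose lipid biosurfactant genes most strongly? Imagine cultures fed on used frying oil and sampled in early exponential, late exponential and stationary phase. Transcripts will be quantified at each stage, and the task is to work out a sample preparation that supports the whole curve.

Every point requires recovered RNA. Steel-bead beating mostly fails to supply it from Rhodococcus, while lysozyme with RNA Solo columns nearly always gives rRNA bands. Unwashed frying-oil cultures of some strains are an exception, and washing combined with SDS restores their recovery.

Hence, rinse each 10 mg wet pellet with 500 µL of 0.1% Tween 80, then 500 µL of 0.5% NaCl. Lyse in 100 µL of 40 mg/mL lysozyme (1 h, 37 °C), adding 10 µL portions of 10% SDS until clear. Extract with RNA Solo, and build the curve from gel-checked preparations.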